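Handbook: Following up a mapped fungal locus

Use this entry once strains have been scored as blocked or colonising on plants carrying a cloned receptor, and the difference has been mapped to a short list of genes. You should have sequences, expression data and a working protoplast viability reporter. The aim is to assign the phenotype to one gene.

1. Locate the recognised effector and inspect it in colonising strains. If it is intact and expressed, your locus may encode a suppressor, because mapping overlooks anything all strains share.
2. Clone that effector and both alleles of every candidate differing in protein or expression, since small differences can matter. Remove signal peptides for intracellular receptors.
3. Confirm that receptor plus effector kills host protoplasts. Other species may lack signalling partners.
4. In the first screen, include receptor alone (B), receptor plus effector (D), and receptor plus effector plus each allele (S). A suppressor shows itself only when there is death to prevent. Fix the effector dose and balance DNA with a neutral construct.
5. Alongside, pair each allele with the receptor to detect recognition, and include receptor-free wells to expose toxicity or reporter effects.
6. Calculate (S − D)/(B − D) within each preparation, because batches vary. Even partial rescue indicates suppression if only the colonising allele gives it and neither allele shifts the baseline.
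7. Check that the tested alleles predict phenotypes across your strains, since overexpression can mislead.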